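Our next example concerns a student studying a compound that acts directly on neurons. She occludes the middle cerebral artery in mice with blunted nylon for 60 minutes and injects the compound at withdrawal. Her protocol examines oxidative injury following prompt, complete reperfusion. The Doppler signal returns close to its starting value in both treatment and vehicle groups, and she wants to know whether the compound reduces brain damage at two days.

A hasty verdict that her model has failed would mistake a requirement for a flaw. You may remember that high recovery causes trouble when we ask whether an antiplatelet drug improves reflow. A bare filament leaves little lasting obstruction, so the drug has little room to help. In that setting, we consider a collagen coating to activate platelets and keep flow depressed.

But look at what she is asking. Her compound targets neurons, and the injury she studies requires blood to return quickly and fully. Collagen would undermine that condition by prolonging ischemia. She should carry on with the nylon she has.

So her analysis is the ordinary one. She divides each Doppler reading by its preocclusion value and multiplies by 100. She verifies a fall below 20% and a good return afterward, and applies her preset exclusions for unsuccessful occlusion and perforation. Then, blinded to treatment, she compares infarct volume, corrected for swelling, and neurological scores at 48 hours. Similar flow in the two groups makes any protection easier to interpret.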